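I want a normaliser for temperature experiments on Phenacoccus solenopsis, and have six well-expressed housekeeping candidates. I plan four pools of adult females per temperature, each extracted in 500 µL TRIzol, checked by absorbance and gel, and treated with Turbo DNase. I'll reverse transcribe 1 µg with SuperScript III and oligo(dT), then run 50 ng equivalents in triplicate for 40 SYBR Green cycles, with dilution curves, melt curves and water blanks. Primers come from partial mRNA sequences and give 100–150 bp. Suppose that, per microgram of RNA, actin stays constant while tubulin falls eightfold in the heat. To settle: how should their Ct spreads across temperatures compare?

Let's start with what a Ct measures here. We put the same mass of RNA into every reverse transcription and the same share into every well, so Ct follows transcript abundance per microgram of RNA. With near-perfect doubling, an eightfold fall costs three cycles. At 90% efficiency, it costs about 3.2, and our dilution curves will tell us which applies.

What could squash that difference? Primers designed from partial mRNA sequences may sit within one exon, so surviving genomic DNA could give the same product, unnoticed by melt curves or water blanks. That would put a floor under the tubulin signal. To shrink three cycles to two, though, the DNA would have to contribute more than the remaining tubulin cDNA in the heated samples. As a rough estimate, 1% DNA carryover in 50 ng is a couple of thousand genome copies, and DNase should cut that to tens. A well-expressed transcript should still supply tens of thousands of copies or more after an eightfold fall. The floor is therefore far too low to matter, which a few no-RT wells would confirm.

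We might also wonder whether uneven RNA quality or reverse transcription could blur the comparison, since oligo(dT) priming is sensitive to degradation. With RNA checked on a gel and processed alike, we would expect a few tenths of a cycle from this, mostly shared by both genes. That is small beside three cycles.

So tubulin should show much the wider spread. Its mean Ct should be about three cycles higher in the heat, while actin should stay nearly flat, probably within roughly half a cycle across temperatures. Actin is the better normaliser of the two, and normalising to tubulin would make an unchanged gene look about eightfold induced by heat.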